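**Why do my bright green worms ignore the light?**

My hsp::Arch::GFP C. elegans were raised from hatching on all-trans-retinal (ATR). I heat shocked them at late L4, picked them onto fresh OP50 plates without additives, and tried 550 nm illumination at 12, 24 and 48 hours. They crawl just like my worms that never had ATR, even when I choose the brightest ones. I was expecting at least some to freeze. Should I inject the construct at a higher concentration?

**Best answer**

Results like these arise when worms make Arch after their retinal has run out. Following heat shock, activity takes about 12 hours to build fully, with very little in the first 6. Once the worms leave supplemented food, free ATR apparently drops too low within about 6 hours. The new protein glows normally but has no cofactor, so the animals behave as though they had never been fed it. Making more protein would not solve that.

You can check this without injecting anything. Take a batch 24 hours after induction, feed it ATR, and retest after at least 3 hours. Expect most to freeze if cofactor was the problem. Testing halfway through that wait will catch only about half.

For the next experiment, do this:

1. Spread your plates with bacteria containing 500 µM ATR.
2. Give late L4s 30 minutes at 37°C.
3. **Put them back on ATR**, at 20°C and away from light. This is the change that matters most.
4. Assay at 12–24 hours. By 72 hours, expect only around a fifth to respond.
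5. If you want additive-free plates, switch at 24 hours. By then Arch is loaded and should stay usable for another day or longer. Switching at 3 hours is too soon, and anything in between needs a pilot.
6. Measure your 550 nm power and divide it by the lit area. Try several intensities, expecting half to stop near 2–5 mW/mm² and almost all at 11–16 mW/mm².
7. Keep your never-ATR control and add one with uninterrupted ATR.

Treat the times as guides, because the evidence is thin and the depletion is inferred from behavior. Arrays are mosaic, and crawling worms could still have slight silencing. Work out the timing again if you change the opsin, stage, temperature or dose. Don't assume this failure applies to constitutive lines, which can load Arch as they grow.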